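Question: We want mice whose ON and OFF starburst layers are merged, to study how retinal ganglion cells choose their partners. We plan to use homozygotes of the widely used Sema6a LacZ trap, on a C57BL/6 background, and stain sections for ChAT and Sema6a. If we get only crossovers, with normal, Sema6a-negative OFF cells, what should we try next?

Best answer: You're relying on a silencing device to work completely in every cell. Such devices often leave activity behind, which then gets attributed to something else. In fly mosaic labelling, the larval optic nerve can glow despite a repressor, for unknown reasons, and be mistaken for a misrouted axon.

Your trap probably lets some normal transcript through. You might credit the surviving separation to a second pathway, and spend a year on double mutants.

Remove Sema6a properly first. Deletion nearly fuses the layers, and also shrinks juvenile OFF arbors, which the trap spares. Cross floxed males to Sox2-Cre females, backcross away Cre, intercross, and confirm protein loss on a western blot. Recheck those "negative" OFF cells too, using a tagged allele and whole-cell imaging, since a section through the soma can miss protein near the dendrites.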